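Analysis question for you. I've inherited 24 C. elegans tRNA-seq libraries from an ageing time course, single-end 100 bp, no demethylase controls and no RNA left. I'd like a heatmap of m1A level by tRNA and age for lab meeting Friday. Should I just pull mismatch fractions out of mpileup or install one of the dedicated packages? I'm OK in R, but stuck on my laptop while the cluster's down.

I'd use mim-tRNAseq. The hard part is aligning heavily modified reads to near-identical genes, and ordinary alignment tends to discard the very reads you want to count. It clusters similar tRNAs, tolerates modification mismatches and reports them by standard tRNA position. The worm reference is small enough for a laptop.

Install it in a fresh conda environment (under WSL on Windows), trim adapters and any UMIs, and try two libraries subsampled to a million reads. Check position 58 before running the rest. Plenty of mismatches means you can proceed, whereas reads mostly ending just before it mean the RT was stopping, so you'll need stop fractions, provided those short inserts survived size selection.

If installation takes more than a couple of hours, mpileup is fine for Friday. Collapse identical mature GtRNAdb sequences, with introns removed and CCA added, and align with Bowtie2 using --very-sensitive-local -N 1. Run samtools mpileup with -B -d 0, keep multimappers and summarise by anticodon family. Watch for soft clipping around position 58, which can hide mismatches.

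For the heatmap, I would do the following:

- Plot position 58, treating mitochondrial position 9 separately, and grey out cells with fewer than about 100 reads.
- Calculate fractions per library, then show each tRNA's change from the youngest age. Detection efficiency varies between tRNAs, so raw values can't tell you which is more methylated.
- Label it "m1A misincorporation signal", since you have no calibration for percentage methylation.
- Check whether age tracks library batch, because different RT conditions can mimic an ageing trend.

The missing demethylase controls matter little at a site as well established as 58, though I wouldn't claim new sites. A nearly 100% mismatch to one base at every age suggests a variant or misassigned reads. If you have replicates and want statistics, fit a beta-binomial model to the counts with glmmTMB and adjust for multiple testing.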